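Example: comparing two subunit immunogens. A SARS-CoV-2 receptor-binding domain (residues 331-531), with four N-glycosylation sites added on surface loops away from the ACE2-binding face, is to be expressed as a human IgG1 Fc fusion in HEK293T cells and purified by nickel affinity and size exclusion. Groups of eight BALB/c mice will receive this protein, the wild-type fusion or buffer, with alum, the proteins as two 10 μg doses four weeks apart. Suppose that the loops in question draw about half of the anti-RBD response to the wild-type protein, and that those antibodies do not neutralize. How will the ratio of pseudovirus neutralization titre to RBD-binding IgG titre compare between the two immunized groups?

Let's follow the protein from the cell to the two titres. First it has to fold, and four extra glycans could distort the domain or shade the ACE2 face. To erase our expected gain, they would have to cost about half of the neutralizing response. That is unlikely for surface loops away from that face, especially as secretion and size exclusion leave much of the misfolded material behind. Comparable ACE2 binding would confirm it.

Next, some sites may go unoccupied. Assuming the construct has a His tag, nickel captures those molecules too, so some loops will reach the mouse uncovered. This shrinks the effect without reversing it.

The mouse also makes antibodies to human Fc. These would dilute the difference if we coated the ELISA with the fusion, so we measure both groups on wild-type RBD without the Fc or shared tag.

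Now we count. Wild-type serum has N units of neutralization for 100 units of binding. Masking removes about 50 non-neutralizing units, leaving N over 50. If the response is redirected to the remaining surface, both numbers rise together and the ratio changes little more.

We should therefore expect a higher ratio in the glycosylated group, roughly twofold, or somewhat less with incomplete masking. Absolute neutralization titres need not rise.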